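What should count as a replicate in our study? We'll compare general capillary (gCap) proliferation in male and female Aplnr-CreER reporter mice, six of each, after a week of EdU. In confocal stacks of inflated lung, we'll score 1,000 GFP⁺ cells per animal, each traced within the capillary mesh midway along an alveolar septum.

Before counting replicates, I'd ask whose behaviour you're counting, since a lineage label can include more than its advertised cell type. This one also marks some arterial and venous cells, about 4% of the labelled total in sections. That makes a CD31⁺ GFP⁺ sort merely gCap-enriched, and lets other vessels contribute to its bulk signal.

For that confusion to arise, though, cells must enter the measurement without their location being known. Each of yours is seen in a capillary, so labelled veins and arteries never reach the tally.

Go ahead with the ordinary analysis. Calculate one EdU-positive fraction per mouse, compare six against six, and report it as proliferation of labelled gCap cells.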